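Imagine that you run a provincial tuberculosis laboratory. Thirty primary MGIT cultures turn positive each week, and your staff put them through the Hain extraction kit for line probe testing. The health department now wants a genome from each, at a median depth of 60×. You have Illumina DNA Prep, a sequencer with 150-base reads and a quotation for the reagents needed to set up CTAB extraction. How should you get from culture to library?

The detail to notice is that your staff already use GenoLyse. A chemist might dismiss it, since alkali separates DNA strands and tagmentation needs them paired. That prediction turns out to be wrong. Once precipitated and bead-cleaned, these extracts can give mapping and depth comparable to CTAB, which takes more than eight hours. Enough DNA evidently survives or re-forms, although the mechanism is unsettled.

So you pilot what you have. Begin with heat-inactivated cells, washed in saline and treated with DNase to reduce foreign DNA. Follow the kit instructions, but extend the 95°C step to ten minutes. Spin at 21,000 × g for ten minutes. Combine 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. Leave it at −20°C for an hour, and spin for ten minutes at 4°C. Wash with 70% ethanol, dry the pellet and dissolve it in 20 µL of water. Clean it with an equal volume of AMPure XP beads, and it is ready for DNA Prep.

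Could you substitute Xpert sample buffer? You could not, because it can give an impressive yield and no usable library. Conversely, an extract with a poor A260/230 ratio often sequences well after beads. Every reagent needs a functional test. Run a PCR for a mycobacterial target near 600 bp, which flags the Xpert problem. A band is no guarantee, so make your final decision on library concentration, fragment size, mapping and depth.

Allow about 22× median depth per million reads, which means roughly three million reads for your target, and adjust after the pilot.

The evidence shows feasibility but gives no failure rate. Validate on individual cultures, including sparse ones, and do not assume the same holds for sputum, crude lysates, other library kits or long reads.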